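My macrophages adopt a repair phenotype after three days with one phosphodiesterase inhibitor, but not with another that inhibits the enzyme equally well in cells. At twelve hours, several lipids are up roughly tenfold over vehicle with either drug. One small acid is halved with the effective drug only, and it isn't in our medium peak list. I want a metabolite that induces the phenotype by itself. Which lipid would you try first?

I would try the acid first. Its change tracks the phenotype, whereas the lipids also climb under a drug that fails. Halving could mean that the macrophages are exporting it, with dilution keeping it off your peak list. Look up its mass and retention time in the unprocessed medium data and integrate without a cutoff, then do likewise for the other candidates. A rise would encourage me, but test it even if nothing shows. It might simply be getting used up, so titrate that exact acid onto fresh cells and read repair markers and viability.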